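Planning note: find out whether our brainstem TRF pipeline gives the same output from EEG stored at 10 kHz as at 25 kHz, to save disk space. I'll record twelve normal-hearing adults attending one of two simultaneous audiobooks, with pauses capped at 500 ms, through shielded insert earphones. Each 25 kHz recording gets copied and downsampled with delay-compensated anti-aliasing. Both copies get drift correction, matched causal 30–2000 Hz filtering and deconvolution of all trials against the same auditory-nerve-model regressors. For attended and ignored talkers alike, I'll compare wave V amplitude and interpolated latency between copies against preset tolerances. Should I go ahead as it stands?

Both copies come from one recording, so the listener, electrodes and biological noise are shared, and any difference must arise in processing. The first possible source is lost bandwidth. At 10 kHz the Nyquist limit is 5 kHz, comfortably above my 2 kHz cutoff, and wave V draws mostly on much lower frequencies. Anti-aliasing stops higher-frequency pickup folding down, and its delay is compensated. Any stimulus artefact that escapes the earphone shielding and falls within my passband will appear in both copies.

Timing deserves a closer look, since samples will be 0.1 ms apart instead of 0.04 ms. Wave V is broad relative to either spacing, and interpolation frees its latency from the grid. Rounding trial onsets could add up to 0.05 ms of error, but across many trials that should produce negligible smoothing. Causal filters do delay the peak, and digital versions at different rates are not perfectly identical, but mine are matched. Whatever discrepancy remains there, or in drift correction, is part of what I want to measure.

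The regressors are a model's estimate of auditory nerve firing, with its own delays and simplifications. That would matter if I were interpreting absolute latency or amplitude physiologically. Here the same model output serves both copies, so its imperfections cancel, and a scaling mistake when expressing it at two rates would show up plainly as an amplitude mismatch.

Could the ignored talker give too weak a response to compare? Wave V depends little on attention, capped pauses keep both streams supplying data, and I am using all trials. A noisy peak might occasionally be picked differently between copies, but that would be real information about the pipeline. Twelve people are enough for such tightly paired differences, judged against tolerances fixed beforehand.

I'll go ahead as it stands. I think it very likely that both measures will agree within any sensible tolerance for both talkers, and if they do, I'll store the data for this pipeline at 10 kHz.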